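Dear Student,

How can an antibody ignore the very protein it recognises? One small antibody fragment detects histones H2A and H2B loaded together on a blot, where they probably pair up again, but neither alone. Test them singly and you discard the right answer. Showing that a component is present does not show that it still has what it needs to work.

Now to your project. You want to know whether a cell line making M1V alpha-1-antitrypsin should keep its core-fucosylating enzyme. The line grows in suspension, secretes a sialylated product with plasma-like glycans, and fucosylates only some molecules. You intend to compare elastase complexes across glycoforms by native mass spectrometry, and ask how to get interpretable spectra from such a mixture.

Any simplification that you choose may separate the feature under study from something it cooperates with, making it seem useless. Neuraminidase is the obvious choice, and it would leave fucose as solitary as a single histone. You would probably see equal binding and declare the enzyme expendable.

In plasma M1V, removing sialic acid leaves core fucose attached but abolishes its benefit, which seems to depend on where the glycan's outer tips lie. For your recombinant product that is a strong suspicion, and you should test it. Histones can be recombined in a tube, but you will need to set material aside before digestion.

Use digested protein to help assign peaks. Then give untreated and digested aliquots the same substoichiometric elastase dose, in at least three independent experiments. For each resolved pair differing by one fucose, divide the fucosylated form's complex-to-free ratio by the other's. If that quotient falls from above one to about one on digestion, judge the cell line by untreated protein only.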